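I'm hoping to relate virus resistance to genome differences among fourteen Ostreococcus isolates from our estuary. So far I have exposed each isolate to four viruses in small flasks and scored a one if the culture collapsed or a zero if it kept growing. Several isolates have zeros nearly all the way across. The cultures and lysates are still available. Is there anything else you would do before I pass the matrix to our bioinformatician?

A lysis score depends on the assay format as well as on the virus and host. Some of your zeros could become ones in soft agarose, particularly in those nearly empty rows. For less susceptible isolates, flasks may overlook about half of what plates detect. That is only a rough guide, so you cannot use it to adjust the matrix.

Redo all the pairs in both formats together, from common starters and lysates under identical light and temperature. Make lawns of exponential-phase cells in 0.15% agarose, add duplicate 3 µl spots, and grade clearing on day seven. Start flasks near 10^6 cells and 10^7 particles per ml, and inspect the infected-to-control fluorescence curve over about fifteen days. Plates cannot replace flasks, because lysis occasionally appears only in liquid.

Repeat mismatched pairs with diluted lysate, looking for discrete plaques at high dilution as evidence of propagation. Then hand over two matrices, one per format, with reproducible mismatches flagged as assay-dependent. Explain that even a zero in both means only that no lysis was detected.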